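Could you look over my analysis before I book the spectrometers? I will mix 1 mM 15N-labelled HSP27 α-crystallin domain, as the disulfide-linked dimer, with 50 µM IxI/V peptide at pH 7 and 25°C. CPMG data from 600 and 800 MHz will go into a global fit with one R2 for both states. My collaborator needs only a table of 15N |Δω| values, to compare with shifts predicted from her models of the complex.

A Kd copied hastily from this fit would be about ten times too high. That is how the equal-R2 model behaves with this domain and these peptides, even when the curves look excellent. Anyone seeking an affinity would need to compare it with a titration. Given a mismatch and weak peaks near saturation, they would verify concentrations, fix the bound population from the titration Kd and release the bound R2.

Your table, however, contains only |Δω|. Those values already agree with titration shifts under the equal-R2 model, and they hardly move when the population is fixed and bound R2 is released. The extra work would hand your collaborator essentially the same numbers.

Record both fields, select residues with clear dispersion, and fit them with a common exchange rate and population and a separate |Δω| for each residue. Estimate uncertainties as you normally would, and tell her that the values are magnitudes, to be compared with the absolute predicted changes. Keep the single R2 and send her the table.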